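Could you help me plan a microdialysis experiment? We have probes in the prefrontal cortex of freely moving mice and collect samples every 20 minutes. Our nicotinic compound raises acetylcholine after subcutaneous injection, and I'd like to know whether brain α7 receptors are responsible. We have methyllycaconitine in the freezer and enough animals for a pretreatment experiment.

Most people would inject methyllycaconitine, but even 10 mg/kg may leave roughly five sixths of brain α7 receptors free. An unchanged acetylcholine rise would settle nothing.

Let measured occupancy decide your blocker. Try subcutaneous NS-6740 at 10 mg/kg, aiming for about 98%. Evidence is limited and varies between labs, so dose four spare mice and vehicle controls on your dialysis schedule, then assay forebrain α7 radioligand binding. The occupied fraction is one minus the treated-to-vehicle ratio of specific binding. Once that approaches one, run dialysis with vehicle, compound, blocker and both.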